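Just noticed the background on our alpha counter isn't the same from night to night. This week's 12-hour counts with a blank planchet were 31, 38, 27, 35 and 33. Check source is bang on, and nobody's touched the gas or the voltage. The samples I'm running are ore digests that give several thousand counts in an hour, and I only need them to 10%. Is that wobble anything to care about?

No, that's ordinary counting statistics, and your counter is behaving well. Your five counts average about 33, and for random decay the expected standard deviation is the square root of that, or about 5.7. Yours is about 4.1, entirely consistent with a steady background. Anything from roughly 21 to 44 would be unremarkable on a given night.

It makes no practical difference to your samples either. The background works out at about 2.7 counts an hour, which is around 0.1% of a sample giving 3,000. The counting uncertainty on that sample is about 1.8% at one standard deviation, comfortably inside your 10%. Subtract the average background and carry on.

If you keep a control chart, put the action limits at about 16 and 50 counts per 12 hours, and firm them up once you have twenty or so nights. A count outside those limits, or a sustained climb, would be the cue to clean the holder and repeat with a fresh planchet, since ore digests can leave a little contamination behind.

Your 10% depends much more on the deposit itself, because dried solids absorb alphas, so keep it thin, even and similar in mass to your calibration standard.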